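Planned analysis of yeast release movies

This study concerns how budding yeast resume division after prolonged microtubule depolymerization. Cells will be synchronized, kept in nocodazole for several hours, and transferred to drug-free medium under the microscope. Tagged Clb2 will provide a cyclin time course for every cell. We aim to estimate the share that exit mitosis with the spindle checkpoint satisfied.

Satisfaction will be scored from Mad2-GFP, filmed alongside Clb2 from G1, because cyclin loss demonstrates only that APC/C is active. Slippage persists after drug removal and may be helped by it, so counting every complete degradation could overstate satisfaction twofold or more.

Among fully degrading cells, those with Mad2 localization below 1.1 times the G1 maximum at degradation onset will count as satisfied, and those above as slipped. Neither delay nor division will alter that assignment. Cells lacking Mad2 data will remain unclassified. Since evidence across protocols is thin, we will measure the overcount ourselves.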